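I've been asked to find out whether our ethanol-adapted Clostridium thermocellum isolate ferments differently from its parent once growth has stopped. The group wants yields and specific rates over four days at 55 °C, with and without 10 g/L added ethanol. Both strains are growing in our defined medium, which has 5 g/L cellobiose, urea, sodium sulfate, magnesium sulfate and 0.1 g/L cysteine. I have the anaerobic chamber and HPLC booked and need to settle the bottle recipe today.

My first thought is to drop urea, but does catabolism need nitrogen too? Ammonium may activate pyruvate phosphate dikinase and malic enzyme. That explanation is unproven, but I should expect nitrogen-free cells to slow after a day and quit with half their cellobiose left. Over four days I'd mostly be comparing stalled cultures. I'll limit sulfur.

1. I'll omit sodium sulfate, replace magnesium sulfate with the chloride, and bring cysteine down to 0.01 g/L. Some cysteine must stay, and sulfide is no substitute because it supplies sulfur. With so little reductant, I need to deoxygenate carefully.
2. Urea, phosphate, vitamins, cellobiose and trace metals stay as they are.
3. I'll wash growing cells anaerobically and resuspend them at OD600 0.6 to 0.7.
4. Each strain gets two controls. Complete medium should reach OD 2.5 to 3. Low-sulfur medium without sugar shows glycogen's contribution and should give around 0.2 mM acetate or less.
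5. I'll read OD often while it climbs to about 1.3 to 1.5. The start of the plateau is time zero. Growth well beyond one doubling means I should look for sulfur carryover.
6. From there I'll measure cellobiose, glucose, acetate, ethanol and lactate, which becomes substantial under sulfur limitation. Added ethanol increases glucose release, but I need glucose readings from every bottle.
7. Fermented cellobiose equals moles consumed minus half the moles of glucose released. Yield is product formed over fermented cellobiose. Specific rate is fermented cellobiose or product formed per liter, divided by biomass concentration and elapsed time.
8. I'll tabulate rates by interval and label them as coming from sulfur-limited cells. They will fall quickly at 55 °C, whereas 45 to 50 °C would slow the decline.

The evidence for this recipe is narrow, and I can't assume four days of activity. I'll run a pilot to see how long sugar keeps falling and products keep rising at constant OD. If little cellobiose survives to the plateau, I'll supply more.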